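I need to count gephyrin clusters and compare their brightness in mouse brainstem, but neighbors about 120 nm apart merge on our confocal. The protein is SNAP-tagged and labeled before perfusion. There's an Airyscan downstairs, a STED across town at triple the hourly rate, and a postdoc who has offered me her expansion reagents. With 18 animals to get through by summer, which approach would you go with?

I'd expand about twofold and image on the Airyscan. Alone, it resolves roughly 120 to 140 nm at best, which leaves your neighbors borderline. Doubling puts them 240 nm apart, and gels can be processed in batches. A twofold gel is also brighter, sturdier and quicker to image than a fourfold one.

The main risk is losing label, because proteinase K or hot SDS can release the protein carrying your SNAP dye, so use a gel that needs neither. Anchor 40 to 50 µm PFA sections for one hour in 0.033 mg/mL AcX. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/mL bis, 2 mg/mL each of APS and TEMED, and 20 µg/mL 4-hydroxy-TEMPO. Set for one hour at 37°C, then give three one-hour washes in pure water. Check your dye first: rhodamines such as TMR and JF549 generally survive gelation, whereas cyanines fare badly.

Spend two weeks piloting on spare sections, since results with unsoftened tissue vary between labs and brainstem may be tougher than cortex. Image the same isolated clusters before and after, checking for cracks and distortion and that summed brightness stays proportional. If it cracks, anchor overnight in 0.1 mg/mL AcX, use a standard fourfold gel and soften in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9, for two hours at 70°C. Wash thoroughly in PBS for about 2×. SiR or JF646 may dim when the tag unfolds. Then book one STED session on an adjacent unexpanded section to check your counts.

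For the study, balance groups across batches, include a section from one reference animal in each, and keep labeling and fixation identical. Use a water objective with fixed laser power, imaging depth and Airyscan processing strength, since automatic filtering varies between images. Measure background-subtracted intensity summed in 3D, correct densities by each gel's measured expansion, and analyze blind with the animal as your n.

I'd switch to STED if retention varies between gels by anything approaching your expected effect, or if the pilot drags beyond a month. It is also the better choice if your dye is already SiR or JF646 and you need only a few fields per animal, because the saved bench time could justify the rate. Ordinary 2D STED will still merge clusters stacked in z.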